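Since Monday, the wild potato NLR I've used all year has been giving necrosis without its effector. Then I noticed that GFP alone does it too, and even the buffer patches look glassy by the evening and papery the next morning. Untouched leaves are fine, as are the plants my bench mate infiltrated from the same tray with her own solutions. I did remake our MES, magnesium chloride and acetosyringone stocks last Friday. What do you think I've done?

My best bet is that one of Friday's stocks is too concentrated or at the wrong pH. Buffer alone does the damage, which clears your NLR and Agrobacterium, and glassiness within hours fits chemical or osmotic injury.

The usual mix is 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 to 200 µM acetosyringone. I'd check in this order:

- You may be adding too much acetosyringone or solvent. A 100 mM stock is 19.6 mg per mL of DMSO, and you need only 150 to 200 µL per 100 mL. Look for a units slip and check which solvent you picked up.
- The magnesium chloride may be too strong, especially if you made a 1 M stock but kept the volume for a 100 mM one. A 1 M stock is 20.3 g of hexahydrate in 100 mL, used at 1 in 100. Confusing hydrates gives only about a twofold error, which is unlikely to do this.
- The MES may be too strong or badly adjusted. A 0.5 M stock is 9.76 g of anhydrous free acid in 100 mL, brought to pH 5.6 with KOH and used at 1 in 50. Check the finished buffer with pH paper too, in case the meter was off.

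To find the culprit, infiltrate five bacteria-free buffers today: yours, your bench mate's, and three versions of hers, each with one of your stocks swapped in. Put all five on each of three leaves, and you should know by tomorrow morning. If only your complete buffer causes damage, suspect your water, a detergent residue in the bottle, or the final dilution.

If you just want to get going, borrow her solutions and remake all three stocks in clean containers. Repeat anything infiltrated with the new buffer, including apparent positives, using fresh cultures. Buffer, GFP and the NLR alone should all stay green again.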